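Whatever we use to observe a living process may also act on it, in the controls as much as anywhere else.

Plant physiologists measure photosynthesis with intense flashes. In cold, brightly lit plants, flashing more often than hourly appears to depress photosynthesis, possibly because damage outpaces repair. The decline is easily blamed on the cold.

Cell biologists mark a secreted protein by bathing living cells in antibody, which traps it at its exit sites. Add an actin-disrupting drug, and secretory granules fuse with one another far more often. The drug gets the credit, though it does little alone. Both measurements help to create their own result.

**Exercise**

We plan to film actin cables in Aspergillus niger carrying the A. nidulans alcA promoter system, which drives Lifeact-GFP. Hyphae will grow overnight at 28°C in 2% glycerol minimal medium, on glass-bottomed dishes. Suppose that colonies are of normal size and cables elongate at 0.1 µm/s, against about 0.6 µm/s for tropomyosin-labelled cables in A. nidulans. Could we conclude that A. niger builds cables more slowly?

**Solution**

Every cable measured will have a foreign molecule bound to it while it grows, and binding can change behaviour. Lifeact corresponds to the flashes and the antibody, while the species, like the cold or the drug, stands to receive the blame. We could report a difference between fungi that our own label had produced.

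In A. nidulans, alcA on glycerol makes enough Lifeact to stabilize cables and slow elongation about sixfold, without reducing colony size. The same must be suspected here, so the conclusion is unsafe. Try 2% threonine plus 0.01% glucose, an inducer with a trace of repressor, which in A. nidulans gives less expression than glycerol and largely restores dynamics. Calibrate for A. niger by testing neighbouring glucose concentrations and taking the dimmest with trackable cables. If Lifeact is responsible, rates should rise as fluorescence falls. Confirm the value in a separate strain expressing GFP-tropomyosin near its native level.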